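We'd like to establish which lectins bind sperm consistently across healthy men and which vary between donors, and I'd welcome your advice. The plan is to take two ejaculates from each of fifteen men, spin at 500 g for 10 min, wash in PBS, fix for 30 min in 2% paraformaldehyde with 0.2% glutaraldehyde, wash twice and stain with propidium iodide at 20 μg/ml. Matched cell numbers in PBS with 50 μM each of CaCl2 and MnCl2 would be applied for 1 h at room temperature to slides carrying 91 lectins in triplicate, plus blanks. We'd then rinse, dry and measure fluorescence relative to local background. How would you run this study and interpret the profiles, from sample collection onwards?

A freshly ejaculated sperm sits in a coagulum, acquiring seminal glycoproteins while proteases liquefy its surroundings. Its coat can keep changing during this wait, so collection should follow two to seven days of abstinence, with about 30 minutes of liquefaction at 37°C and a constant time to fixation. Spinning and washing then remove loose material, including soluble glycoproteins that would compete for lectins. Brief exposure to PBS without albumin or bicarbonate gives little stimulus to capacitate.

Within minutes of meeting fixative, the cell stops swimming and remodelling its surface. Could fixation hide the features of interest? Aldehydes react mainly with protein amines, leaving most lectin-binding sugars intact. Masking would have to bury much of a thick, exposed glycocalyx to turn a strong binder negative, which is unlikely here, although weak signals may shift. Fixation also prevents lectins from triggering acrosome reactions during the hour on the slide.

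The fixed cell takes up propidium iodide, settles, and is either held or rinsed away. Drying comes after that selection, so fluorescence essentially counts retained cells. Leukocytes and immature germ cells travel with it and also stain, but at a few percent of cells they could explain only weak spots, and microscopy would identify them.

The plan should therefore work as a comparison of washed, uncapacitated sperm. Record semen quality and round-cell counts, confirm uniform staining and a single-cell suspension, and keep rinsing constant. Define binding against blanks, normalise between slides, and compare between-donor with within-donor variance for each lectin. Lectins positive at similar levels throughout form the consistent set, while those that agree between a man's ejaculates but differ among men are donor-variable. Expect a broad shared profile with a variable minority, some possibly reflecting ABO and secretor status, and confirm the main differences by flow cytometry with competing sugars.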